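A proteasome researcher would expect that clipping the last residue from a docking tail disables it. For one tail of this yeast protein-degrading complex, however, clipping has no visible effect, while deleting all three docking residues weakens the assembly. The shortened tail may still make contact.

An imaging scientist would likewise expect a wall switch to end radio interference from the lights. Noise can persist until the breaker is opened, probably because the power supplies remain energised. Either test can show no difference because its "off" is incomplete.

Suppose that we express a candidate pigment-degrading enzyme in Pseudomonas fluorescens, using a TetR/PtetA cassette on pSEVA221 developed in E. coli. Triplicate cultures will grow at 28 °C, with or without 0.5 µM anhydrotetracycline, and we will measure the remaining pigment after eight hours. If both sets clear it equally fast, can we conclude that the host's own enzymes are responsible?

The inference rests on a disabled state that nobody has measured. When such a state stays active, the control reads high and the tested component seems unnecessary.

| Role | Proteasome | Scanner | Culture |
|---|---|---|---|
| Presumed off | Clipped tail | Switch off | No inducer |
| Truly removed | Motif deleted | Breaker open | Empty vector |
| Wrongly dismissed | Tail | Lighting | Enzyme |

The match is one of logic only. In EM42-derived P. putida, this cassette can be almost fully on without inducer, for no known reason. Findings with other Tet designs are mixed even in that species, so in P. fluorescens this is just a suspicion.

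Before crediting the host, assay pigment loss with empty vector. Also place GFP in the exact cassette and backbone, and run cytometry in E. coli and your host at zero, one and two hours, with and without inducer. Equally bright populations, well above empty vector, would show that your comparison had no off condition.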